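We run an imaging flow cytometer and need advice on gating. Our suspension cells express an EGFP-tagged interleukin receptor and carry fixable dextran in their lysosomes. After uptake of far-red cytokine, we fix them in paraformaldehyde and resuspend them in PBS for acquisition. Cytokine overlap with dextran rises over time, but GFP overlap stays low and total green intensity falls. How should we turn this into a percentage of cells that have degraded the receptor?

Before drawing that gate, find out whether the missing fluorescence can be recovered. Lysosomal acidity suppresses over nine tenths of EGFP fluorescence, and fixed cells suspended in PBS can still contain hidden GFP. That would lower both your overlap score and your total intensity without any receptor being destroyed.

Split each fixed sample in two. Incubate one half for 20 minutes at room temperature in neutral PBS containing 0.25 mg/mL saponin, and the other in PBS alone. Acquire both in neutral buffer with unchanged laser powers, alongside untransfected and cytokine-free cells. Use the same dextran mask definition throughout, and compare GFP after background subtraction.

A gain with saponin reveals tag that had reached lysosomes, in which case you should score delivery from the permeabilized samples. The paired tubes matter because unmasking has little evidence behind it across cell types, and residual acidity has not been confirmed as its cause.

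If nothing returns, follow up with receptor staining and lysosomal protease inhibitors. Assess degradation separately by immunoblotting total receptor over 24 hours, remembering that steady levels do not exclude delivery.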